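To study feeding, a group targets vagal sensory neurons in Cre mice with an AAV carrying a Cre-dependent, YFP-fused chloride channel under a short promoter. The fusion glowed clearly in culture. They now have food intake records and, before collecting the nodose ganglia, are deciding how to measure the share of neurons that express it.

Question 1. Why might staining YFP mislead?

Answer. Channel fusions can be too sparse for antibodies to identify expressing cells. Evidence is limited, so compare methods on adjacent nodose sections.

Question 2. What should they count instead?

Answer. They should label YFP mRNA by amplified in situ hybridisation, count neurons brighter than the negative-control probe's mean plus two standard deviations, and divide by all neurons examined.

Question 3. How is leak measured?

Answer. They repeat that count in Cre-negative mice given the same vector, because only injected tissue can leak.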